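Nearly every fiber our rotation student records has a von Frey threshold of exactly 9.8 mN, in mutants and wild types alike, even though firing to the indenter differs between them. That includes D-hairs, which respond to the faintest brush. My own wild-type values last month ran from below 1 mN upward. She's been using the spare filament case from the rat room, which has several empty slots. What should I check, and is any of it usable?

Most likely the fine filaments are missing and 9.8 mN (1 g) is the lightest one left in that case. Every fiber with a lower threshold would respond to her first filament and be scored as 9.8 mN, including the D-hairs.

Look in the case first, and note what is there before anyone restocks it.

- If nothing below 1 g is present, give her a full set extending to about 0.08 mN (0.008 g).
- If finer filaments are present, press each against a balance until it bends, since they may be damaged or in the wrong slots. Replace any that are kinked or well off their nominal force.
- If the filaments are fine, watch her test a unit. She may be starting at 1 g and recording the first response without stepping down.

To confirm, have her test one D-hair with both her set and yours. It should come out around 1 mN or below with yours.

If 1 g was the lightest force tested, her 9.8 mN entries mean only "at or below 9.8 mN." The true thresholds can't be recovered, so don't pool these with yours or use them to claim that the genotypes have equal thresholds. Higher readings may be valid if those filaments check out and there are no gaps in the series, but they aren't a representative sample.

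Her indenter data and conduction velocities should be usable, because neither depends on the filaments. Do recheck any units she classified by von Frey threshold, and ask whether she searched for receptive fields the same way you do. If the indenter records force, the force at the first spike during a ramp, or the smallest effective step, may give her a threshold comparison without any new animals. Even a full set can miss a shift between neighboring filaments, so she should check ramp thresholds before concluding that the mutation changes only firing above threshold. Slow ramps may not suit D-hairs and other rapidly adapting units, which depend on stimulus velocity.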